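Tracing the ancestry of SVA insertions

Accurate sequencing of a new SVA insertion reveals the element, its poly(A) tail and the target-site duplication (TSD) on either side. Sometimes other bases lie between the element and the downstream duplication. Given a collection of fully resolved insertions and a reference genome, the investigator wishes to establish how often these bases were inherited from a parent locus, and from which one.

Retain segments of every length. Transductions may span only about 9 bp, often comprising the parent's TSD alone, so a 30 bp threshold undercounts them. Compare short segments with related elements and their flanks, requiring a match that begins at the TSD directly after the parent's tail. Because error rates remain unmeasured, use unrelated SVA flanks to gauge chance matching.

Demanding unique alignment also loses events, since sibling insertions share segments. Eliminate hits that precede a poly(A) tail or accompany an SVA within one TSD pair. The true origin lacks both features and is usually present in chimpanzee.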